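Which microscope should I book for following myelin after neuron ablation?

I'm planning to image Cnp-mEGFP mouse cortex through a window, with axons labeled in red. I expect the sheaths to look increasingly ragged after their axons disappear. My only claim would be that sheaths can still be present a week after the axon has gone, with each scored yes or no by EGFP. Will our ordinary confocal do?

Yes, it will. Microscope sensitivity becomes a concern when you measure the remaining length of a fragmented sheath, because the bright pieces may be linked by faint membrane that a confocal might miss, and subtracting those stretches inflates the loss.

You are only asking whether sheaths are still there. Overlooked membrane could make you underestimate their persistence, but could never create it, so every sheath you see supports your claim. Book the ordinary confocal, confirm that the axon is gone, and score the sheath as present wherever its EGFP remains a week later.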